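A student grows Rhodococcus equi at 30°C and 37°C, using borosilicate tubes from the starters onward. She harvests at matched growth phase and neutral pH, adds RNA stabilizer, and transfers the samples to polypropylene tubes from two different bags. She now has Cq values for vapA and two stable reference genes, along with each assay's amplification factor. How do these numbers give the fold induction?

Template multiplies by a factor A per cycle, so the starting amount is proportional to A^(−Cq). Each gene's warm-to-cool ratio is therefore Q = A^(Cq at 30°C − Cq at 37°C). Differences in RNA input multiply every Q equally, so dividing vapA's Q by the geometric mean of the reference Qs gives the induction.

This ratio can understate the temperature response when growth in plastic switches vapA on at 30°C. Her cells grew in glass and met polypropylene only after stabilization, so the bags are irrelevant. She can report the usual calculation.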